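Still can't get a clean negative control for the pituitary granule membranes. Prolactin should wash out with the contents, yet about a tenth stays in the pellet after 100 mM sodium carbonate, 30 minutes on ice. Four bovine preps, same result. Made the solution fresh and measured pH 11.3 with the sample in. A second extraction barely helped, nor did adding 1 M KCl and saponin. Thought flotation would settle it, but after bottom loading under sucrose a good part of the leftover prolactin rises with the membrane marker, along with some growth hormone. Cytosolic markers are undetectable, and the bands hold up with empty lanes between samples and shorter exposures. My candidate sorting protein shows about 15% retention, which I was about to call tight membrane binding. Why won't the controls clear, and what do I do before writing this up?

My best bet is residual granule core. Prolactin and growth hormone form dense aggregates, which carbonate may not fully disperse even with salt and saponin, and which can pellet independently or float while stuck to membrane. Carbonate-resistant membrane-associated hormone is also plausible, so prolactin may simply be a poor negative control. Trapping in sealed vesicles is less likely after saponin and re-extraction. Either way, you can't call 15% tight binding against a 10% background.

Before writing up:

1. Quantify candidate and prolactin in the existing flotation fractions, relative to input and membrane marker. Consistent candidate enrichment would support binding, whereas matching ratios would suggest shared carryover.
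2. Try dispersing the core with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin for 30 minutes on ice, then pellet, wash and refloat. This buffer dissociates casein aggregates but needs validating for pituitary, so check that both hormones clear while the membrane marker floats.
3. Probe for a soluble luminal protein outside the core, since cytosolic markers say nothing about content release.
4. If hormone persists, extract with tenfold less protein per volume, with and without 4 to 6 M urea, then refloat. Candidate remaining after prolactin clears would support independent binding, though losing both would be inconclusive.
5. Dissolve the membranes in detergent and respin at 100,000 g for an hour. Anything still pelleting once the membrane marker is soluble is probably aggregate or detergent-resistant membrane.

If the two never separate, report that a minor fraction resists carbonate at a level comparable to content hormones, possibly through incomplete extraction, and test binding directly with purified protein and liposomes.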